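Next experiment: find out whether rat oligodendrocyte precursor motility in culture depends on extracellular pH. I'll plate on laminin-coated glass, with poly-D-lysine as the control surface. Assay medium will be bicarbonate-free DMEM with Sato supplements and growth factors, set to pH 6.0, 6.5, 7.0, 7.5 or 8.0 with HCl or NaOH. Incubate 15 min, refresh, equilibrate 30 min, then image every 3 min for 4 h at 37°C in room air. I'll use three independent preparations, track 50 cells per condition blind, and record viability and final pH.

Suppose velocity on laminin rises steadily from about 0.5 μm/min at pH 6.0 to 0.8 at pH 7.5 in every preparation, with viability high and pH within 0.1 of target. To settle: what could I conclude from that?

Tracking measures changes in a cell's assigned position, so shape changes and localisation error can register as movement. The stated speeds correspond to steps of 1.5 and 2.4 μm per frame. If motility were independent of pH, ordinary submicron tracking error would give a similar floor in every condition and a flat curve. Producing this trend would require error approaching the step size and growing steadily with pH, which is unlikely.

Omitting bicarbonate could alter speed by limiting bicarbonate-dependent regulation of intracellular pH. However, it is omitted throughout, so it cannot generate a trend without pH having an effect. It may influence the absolute speeds or the steepness of the response, which limits extrapolation to tissue, but it also helps keep pH stable in room air.

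Titration adds slightly different amounts of salt. These should amount to roughly a few percent of the medium's osmolality, a poor explanation for a graded 60% increase. High viability and final pH values near target also exclude cell death and pH drift as substantial explanations.

The result would support the conclusion that precursor motility on laminin depends on extracellular pH under these culture conditions, with cells moving about 60% faster at pH 7.5 than at 6.0. It would not establish the mechanism or any directional preference. The poly-D-lysine results will indicate whether the dependence is particular to laminin, and the pH 8.0 results whether speed continues to rise, levels off or falls.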